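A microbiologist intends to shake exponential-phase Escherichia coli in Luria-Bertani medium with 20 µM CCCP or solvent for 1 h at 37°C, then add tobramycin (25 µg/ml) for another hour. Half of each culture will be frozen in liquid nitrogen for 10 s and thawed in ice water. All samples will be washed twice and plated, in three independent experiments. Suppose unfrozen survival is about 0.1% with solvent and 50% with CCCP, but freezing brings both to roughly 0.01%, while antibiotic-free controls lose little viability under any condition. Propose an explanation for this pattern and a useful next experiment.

Tobramycin normally needs the proton motive force to cross the inner membrane, and CCCP protects cells by dissipating it. If CCCP had failed to act in this medium, equal killing after freezing would say nothing about that requirement. However, the unfrozen halves of the same cultures show survival rising from 0.1% to 50%, a 500-fold protection. CCCP was clearly effective when the samples were split.

Freezing lowers survival about tenfold with solvent and about 5,000-fold with CCCP, erasing that protection. The antibiotic-free controls show that neither freezing nor its combination with CCCP is appreciably lethal, so the extra killing requires tobramycin. A transient increase in membrane permeability, through physical disturbance or the opening of mechanosensitive channels, would let the drug reach ribosomes even in de-energised cells.

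Survival measures entry only indirectly, so the useful next experiment is to measure cell-associated tobramycin in all four conditions, using radiolabelled drug or LC–MS after washing. Normalise to total cells and include a brief exposure on ice to estimate surface binding. Uptake should be low in unfrozen CCCP-treated cells and rise sharply after freezing and thawing.

The best explanation is that freeze–thaw treatment lets tobramycin enter by a route that does not require the proton motive force, killing cells that CCCP would otherwise protect.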